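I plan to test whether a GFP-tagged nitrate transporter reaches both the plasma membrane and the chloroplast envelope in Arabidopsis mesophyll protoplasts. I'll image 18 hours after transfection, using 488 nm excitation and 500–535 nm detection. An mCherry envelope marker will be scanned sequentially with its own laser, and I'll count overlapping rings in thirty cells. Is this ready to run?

Best answer: People will ask about crosstalk between your tags, but sequential scanning and that narrow window deal with it. What catches my eye is that a convincing pattern is being used to identify the source of light in pigmented material. A specimen's own optical effects have structure too, and can reproduce the pattern you want.

Neuroscientists meet this when imaging through a mouse's cleared skull. Running can produce a flash resembling neural activity even with a calcium-insensitive label, possibly because constricting vessels let more light through.

In your cells, the chloroplast can supply the pattern. Its light would overlap the marker, and could make a plasma membrane protein look dual-targeted in all thirty cells.

So it isn't ready yet. Chloroplast autofluorescence can show up as a green ring at those settings, however far away chlorophyll's red peak seems. Add marker-only protoplasts at identical power, gain and display settings. Then use lifetime imaging to compare the rim with your labelled plasma membrane and the chloroplast interior. GFP typically lasts 2–3 ns, and the background usually less. Without that equipment, use spectral unmixing with GFP and unlabelled chloroplasts as references. Let marker overlap count towards an envelope assignment only once the ring has been shown to be GFP.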